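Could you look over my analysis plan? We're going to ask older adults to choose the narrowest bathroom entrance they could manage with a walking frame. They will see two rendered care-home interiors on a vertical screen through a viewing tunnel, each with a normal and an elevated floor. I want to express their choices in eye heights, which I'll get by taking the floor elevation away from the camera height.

Measure the eye height they experience as well. With this setup, felt eye level can sit far from the vanishing point and moves up with the floor, so your subtraction may miss it.

After the choices, with seating unchanged, have each participant place a horizontal line at eye level eight times per interior and floor, alternating top and bottom starts. Multiply the line's mean on-screen height above that entrance's base by simulated entrance distance over screen distance. This gives subjective eye height. Report chosen width as a ratio to both this and your geometric value.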